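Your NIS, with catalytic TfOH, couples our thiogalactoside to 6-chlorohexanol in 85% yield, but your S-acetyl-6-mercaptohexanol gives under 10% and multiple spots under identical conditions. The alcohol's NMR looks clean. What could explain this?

The likeliest explanation is that the thioacetate is reacting with the promoter. NIS/TfOH activates your donor by attacking sulfur, and it probably also attacks the thioester, consuming NIS and giving disulfides, further oxidation products and acetyl transfer products. A perfectly pure alcohol would do this, and your 85% result shows that the donor and promoter work.

To confirm it, expose the alcohol to NIS/TfOH without donor at your usual temperature, quench, and check TLC and NMR. Loss of the S-acetyl singlet near 2.3 ppm and the triplet near 2.9 ppm shows linker damage. Run TfOH alone alongside, since acid can move the acetyl from sulfur to oxygen, giving a singlet near 2.05 ppm. If the alcohol survives both, dry it by toluene coevaporation, as water is easily overlooked by NMR.

The easiest fix is to install the sulfur afterward, using the chlorohexyl galactoside you already make. Stir it with 2 to 3 equivalents of potassium thioacetate in DMF at 50 to 60 °C under nitrogen overnight, adding 0.1 equivalent of tetrabutylammonium iodide. Follow by NMR or MS, because chloride and thioacetate can run together on TLC.

If you need direct coupling, preactivate the donor so the promoter is spent before the thioester arrives. In dichloromethane over sieves at −78 °C, add 3 equivalents of AgOTf, then just 1.0 of p-toluenesulfenyl chloride. Only when TLC shows no donor, add 0.9 equivalent of alcohol, warm to −20 °C over an hour and quench with diisopropylethylamine. Pilot this, and if the activated donor doesn't survive, use the trichloroacetimidate donor with 0.1 equivalent of TMSOTf, starting around −30 °C. Adding more NIS is likely to destroy more linker.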